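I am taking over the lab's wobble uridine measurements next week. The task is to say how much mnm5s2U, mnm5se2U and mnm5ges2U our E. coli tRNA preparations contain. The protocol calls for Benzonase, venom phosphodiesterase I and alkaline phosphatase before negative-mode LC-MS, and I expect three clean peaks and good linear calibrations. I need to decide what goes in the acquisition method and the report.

I need nine ions, since even perfect calibration of three free nucleosides misses part of each target. A few percent survives digestion as dinucleotide, and an unknown portion becomes a +154 Da product.

In the order free, +154 (±0.2) and dinucleotide, I will enter 302.082, 456.1 and 608.107 for mnm5s2U; 350.026, 504.0 and 656.051 for mnm5se2U; and 438.207, 592.2 and 744.232 for mnm5ges2U. Faint dinucleotide signals cannot vouch for the +154 share. My report will give uncorrected free amounts as minimum values until I establish that both other forms are negligible or accounted for.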